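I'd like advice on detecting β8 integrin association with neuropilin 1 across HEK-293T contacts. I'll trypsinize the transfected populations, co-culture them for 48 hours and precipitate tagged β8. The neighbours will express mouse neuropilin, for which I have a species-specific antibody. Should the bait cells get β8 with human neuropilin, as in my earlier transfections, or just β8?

Trypsin damage is the common concern, but two days allows surface proteins to be replaced.

The larger issue is testing a protein without its companions, which may provide contacts it needs. A mutant of the gene activator EWS/FLI can look inactive on an isolated DNA repeat yet work on the full promoter, possibly with help from adjacent factors. β8 alone is your isolated repeat, and its blank blot would wrongly argue against association between cells.

Use both plasmids. The evidence is thin, but β8 detectably pulls down a neighbour's neuropilin only when its own cell receives neuropilin too. Keep the mouse construct out of the bait cells and blot specifically for it, because the human version cannot show that anything crossed a contact. Require a stronger band than with empty-vector neighbours or lysates combined afterwards, and none when bait is omitted.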